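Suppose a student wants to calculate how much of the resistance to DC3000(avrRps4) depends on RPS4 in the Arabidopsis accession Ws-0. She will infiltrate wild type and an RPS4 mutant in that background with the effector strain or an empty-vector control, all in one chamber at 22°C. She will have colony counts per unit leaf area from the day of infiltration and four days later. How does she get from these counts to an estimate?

The usual approach compares genotypes at one temperature, and its flaw is that a temperature-dependent backup can conceal a gene's role. That happens in Col-0, where the RPS4 knockout resists at 22°C, helped by SNC1, but is fully susceptible at 24°C. Labs report differing results, so Col-0 users should check both settings.

Bacteria multiply, so the final log count is the starting log count plus growth on that scale. Recognition of the effector reduces the growth by an amount P. With equal starting counts, subtraction within a genotype leaves:

P = mean log10(empty-vector count) − mean log10(effector count).

The mutant's P is whatever protection survives without RPS4. Therefore:

RPS4's contribution = P(wild type) − P(mutant).

A second temperature would matter if the surviving protection changed with it. Her plants are Ws-0, whose mutant retains roughly tenfold protection, about one log, at both 22°C and 24°C. She should confirm equal starting counts and a protected wild type, do the subtraction at 22°C alone, and report it with the accession and temperature.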